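Laboratory stocks carry inherited changes that nobody selected, and their effects are easily credited to an experiment. A viral mutant and its repaired control, for example, can both be correct at the target gene yet differ elsewhere through purification and passage. Those unnoticed mutations can manufacture a difference between the two or conceal a real one.

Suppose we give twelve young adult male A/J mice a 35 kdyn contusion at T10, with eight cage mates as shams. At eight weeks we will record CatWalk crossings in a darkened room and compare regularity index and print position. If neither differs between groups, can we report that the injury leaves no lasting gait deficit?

This design trusts a stock to be ordinary in an unexamined respect, so anything it brings with it will be read as a response to treatment. The contusion corresponds to the viral edit, and the strain's native gait to the background mutations. Uninjured A/J mice score only about 50% on regularity and already place their paws abnormally. That probably masks the injury, and we would declare recovery in a strain that recovers poorly.

The remedies differ, however. Matching backgrounds repairs the viral comparison, but our groups already match, and both carry the oddity. We need the readouts in which the A/J deficit does appear, namely paw-support patterns.

1. Make girdle support primary: the percentage of analyzed time on only the forepaws or only the hindpaws. Make four-paw support secondary.
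2. Confirm this ranking in a pilot of sham and injured A/J mice, since the evidence is limited.
3. Average at least three uninterrupted crossings per mouse, test two-sided against concurrent shams, and check the effect of adjusting for speed.
4. If gait shows nothing while open-field Basso scores remain depressed, suspect the readout and do not report recovery.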